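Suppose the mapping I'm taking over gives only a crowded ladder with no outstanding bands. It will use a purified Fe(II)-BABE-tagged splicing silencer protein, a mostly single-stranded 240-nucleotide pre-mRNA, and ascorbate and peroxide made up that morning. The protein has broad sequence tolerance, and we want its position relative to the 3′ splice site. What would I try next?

Stale reagents would be most people's first guess, but ours will be hours old. I'd look instead at how many landing places I'm offering. An unfussy binder on an uncovered polymer settles almost anywhere, and whatever it carries acts there too. My ladder could be the sum of those visits, with the splice-site contact buried inside. Cutting for longer would probably darken everything, and I might abandon a perfectly good conjugate.

So I'd try a less pure reaction. A little nuclear extract can lift real cuts above background, probably because its proteins crowd the conjugate off poor sites, outweighing the loss of radicals. Support for this is limited, so I'd keep extract-free lanes alongside.

I'd combine 0.1 µM RNA, 9% splicing-competent extract, 1 mM ATP, 20 mM creatine phosphate and roughly tenfold excess conjugate. After 30–45 minutes at 30°C, I'd chill, cleave for ten minutes on ice, and score against mock-conjugated cysteine-free protein in the same mixture.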